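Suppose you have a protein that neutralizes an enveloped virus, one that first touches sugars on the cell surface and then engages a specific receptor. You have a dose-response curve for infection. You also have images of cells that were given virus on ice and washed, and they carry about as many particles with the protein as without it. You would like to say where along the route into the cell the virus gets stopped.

Ask yourselves what those images had a chance to show. Ice prevents entry, which is why we use it, but it may also prevent the firmer grip that follows tethering. A protein that spoils that grip can look harmless in the cold and yet leave warm cells holding half as much virus. Before you say "post-attachment," you owe us a binding measurement at 37°C.

Begin with three tubes of virus, containing buffer, a neutralizing dose of your protein, or an inactive counterpart. After two hours at 37°C, each tube supplies an infection assay and two binding assays.

The cold one runs 60 to 90 minutes on ice, followed by washing and fixation. Heparin will confirm that you can see tethering, and nothing more.

For the warm one, the cells are never chilled. They receive virus for 20 minutes and then fresh medium, with the same treatment, for 100 minutes. Fix them and count everything, on the surface and within, using no protease. Treated counts per cell divided by control counts give you A.

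Penetration is a separate question. Label capsid and envelope differently and find the share of capsids that have lost envelope signal. That share, treated over control, is P. Multiply A by P to estimate capsid delivery. Infection far below that product means you have more to explain.

Now read the pattern. Less cold binding means initial attachment suffers. Intact cold binding with low A suggests that stable attachment suffers. Only when both counts hold up and P falls do you have a straightforward penetration block. Effects can overlap, and another cell type may answer differently.

You can probe the later step by adding protein after cold binding, warming, and briefly applying polyethylene glycol. Restored infection, with controls unboosted, points to fusion or earlier uptake without clearing attachment.

I should add that the cause and generality of this temperature effect are unproven. Degradation can mimic it, so run an early time course.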